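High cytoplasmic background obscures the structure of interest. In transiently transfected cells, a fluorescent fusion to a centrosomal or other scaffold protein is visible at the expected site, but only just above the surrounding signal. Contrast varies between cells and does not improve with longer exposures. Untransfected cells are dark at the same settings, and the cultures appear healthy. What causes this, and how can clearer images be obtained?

The likeliest cause is overexpression. A centrosome or scaffold has a limited number of binding sites, and once these fill, extra fusion protein accumulates in the cytoplasm. Transient transfection gives each cell a different dose, hence the variable contrast, and longer exposures raise signal and background together.

To check, compare dim and bright cells, adjusting exposure to avoid saturation. If the dim ones have better contrast, reduce the plasmid five- to twentyfold, keeping total DNA constant with empty vector, and image at 12 to 24 hours. Choose the dimmest usable cells, which are easily overlooked by eye. For consistent results, use a weaker or inducible promoter, a stable line sorted for low expression, or an endogenous knock-in.

If contrast is poor even in dim cells, the tag may be hindering targeting or being cleaved off. Look for free fluorescent protein on an anti-tag western blot, and try tagging the other end or changing the linker. Scaffolds that exchange slowly may also need an extra cell cycle to incorporate the fusion.

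Confocal imaging helps by rejecting out-of-focus fluorescence. If fixed cells will do, wash out the soluble pool with 0.1 to 0.5% Triton X-100 in PHEM buffer for 30 to 60 seconds before fixation. Include an unextracted coverslip, since weakly bound protein can also be lost.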